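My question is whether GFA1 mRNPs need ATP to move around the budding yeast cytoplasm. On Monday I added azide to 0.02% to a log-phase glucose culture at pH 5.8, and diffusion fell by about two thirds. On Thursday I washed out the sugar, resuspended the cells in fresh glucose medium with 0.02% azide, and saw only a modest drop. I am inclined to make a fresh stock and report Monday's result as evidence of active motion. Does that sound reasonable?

Your stock may be fine, because washing first is expected to cut the slowing by about half. Direct addition acidifies the cytosol more, which may account for Monday's result, although causation is unproven. Repeat both preparations together from one flask, with untreated, starved and washed-then-refed controls at pH 5.8. At 30 minutes, measure diffusion, ATP, cytosolic pH and volume. Then titrate potassium sorbate to each azide sample's cytosolic pH. If sorbate slows the mRNPs equally while ATP stays high, Monday's result does not establish active motion. Report each preparation separately.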